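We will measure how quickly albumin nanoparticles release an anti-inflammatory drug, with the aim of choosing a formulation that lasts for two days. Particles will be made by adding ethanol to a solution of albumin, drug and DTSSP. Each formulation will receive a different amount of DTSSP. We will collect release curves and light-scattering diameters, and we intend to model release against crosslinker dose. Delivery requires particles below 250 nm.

Preparation will be settled before release is modeled. Raising DTSSP during desolvation can enlarge protein particles, so a dose effect on release could partly be a size effect. Whether albumin responds this way is unestablished. We will therefore compare zero, low and high early doses, fixing the zero-dose batch after pelleting and redispersal in buffer. Following identical sonication, we will measure diameter, protein recovery and retained drug. If late fixation gives the smallest particles with acceptable losses, we will adopt it and model release with each formulation's measured diameter alongside its dose.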